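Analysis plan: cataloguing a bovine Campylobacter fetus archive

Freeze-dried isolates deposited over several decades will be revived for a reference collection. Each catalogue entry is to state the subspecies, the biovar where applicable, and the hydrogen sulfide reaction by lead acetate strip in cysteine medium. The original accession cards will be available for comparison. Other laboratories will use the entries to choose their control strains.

No strip will be catalogued as negative until it has been read at both 72 hours and five days. The customary earlier reading leaves some biovar intermedius isolates looking like biovar venerealis, and the later one picks up most of them. A card marked venerealis on the strength of a three-day test will therefore count as unconfirmed.

Biovars will be assigned only to isolates positive for nahE and for ISCfe1 with ISC2 primers, because subsp. fetus shares the intact L-cysteine transporter and usually produces sulfide.

Each set will carry three controls through to day five. Sterile medium and a biovar venerealis strain must leave their strips white, and an established intermedius producer must blacken its own. Any departure will prompt purity and reagent checks.

Strip-positive isolates will be entered as intermedius, with the day of the positive reading. The rest will undergo transporter PCR and be entered as venerealis for 310 bp, or as "intermedius favoured, 714 bp, H2S not detected" for the larger product. Only strains with both a five-day negative and the 310 bp product will be distributed as biovar venerealis controls.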